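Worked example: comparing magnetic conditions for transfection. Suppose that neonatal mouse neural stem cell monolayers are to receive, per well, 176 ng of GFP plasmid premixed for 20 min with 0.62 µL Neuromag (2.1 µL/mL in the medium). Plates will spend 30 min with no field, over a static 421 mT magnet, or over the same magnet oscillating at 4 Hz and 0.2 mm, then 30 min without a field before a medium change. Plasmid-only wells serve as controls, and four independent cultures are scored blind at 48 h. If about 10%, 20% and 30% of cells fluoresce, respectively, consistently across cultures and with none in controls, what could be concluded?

I first want to know what separates these wells besides the magnetic treatment. All three groups receive the same complexes at the same dose for the same hour, so particle chemistry and exposure time are matched. The plasmid-only wells show that naked DNA and cellular autofluorescence contribute no detectable positives, while the no-field wells provide the proper baseline for the magnet.

Toxicity might not cancel, though, because a magnet pulls more particles onto the cells, and a percentage depends on which cells survive. Could cell loss produce the ranking? To turn 10% into 20% or 30% without transfecting any more cells, I would have to lose half or two thirds of the population, all from the nonfluorescent cells. Even going from 20% to 30% would require losing a third. That seems unlikely with this brief, low-dose exposure, and it would be conspicuous in a monolayer. Particle toxicity should also fall hardest on the most heavily loaded cells, which would tend to shrink the advantage. Subtler effects on self-renewal are not measured here, but I see no reason to expect them to create a threefold difference.

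I also wonder whether oscillation adds a little vibration or warming. At 4 Hz, magnetic heating of the particles is negligible, and any slight fluid movement is part of the oscillating treatment. It would affect my explanation of the improvement without undoing the comparison, which uses the same magnet for the same time.

I would conclude that Neuromag transfects these cells, that the static field roughly doubles the fraction expressing GFP at 48 h, and that oscillation roughly triples it, giving about 1.5 times the static result. The 4 Hz condition is the most efficient of those tested. The uptake mechanism and preservation of stem cell properties remain separate questions.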